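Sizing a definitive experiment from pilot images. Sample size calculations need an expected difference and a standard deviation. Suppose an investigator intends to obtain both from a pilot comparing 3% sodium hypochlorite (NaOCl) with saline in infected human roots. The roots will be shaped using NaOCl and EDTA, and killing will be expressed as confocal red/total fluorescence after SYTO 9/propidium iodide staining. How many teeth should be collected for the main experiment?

The calculation is useful only if the pilot measures bacteria. Root dentin prepared with NaOCl and EDTA gives red fluorescence after staining even in the absence of infection. This raises the apparent dead fraction and can distort both the difference and its spread. Adding teeth does not remove that bias.

Redesign the pilot first. Irrigate with saline between files, remove the smear layer with sonically activated 17% EDTA, and rinse in ultrapure water. Because the NaOCl arm still acquires background from its treatment, include uninfected roots in both arms and image them at the same settings. Separation has no standard criteria, so begin by trying to estimate background from these roots and exclude it from scoring.

Then calculate one value per root. For 80% power at a two-sided 5% significance level, each group needs approximately n = 16s²/d² roots, where s is the between-root standard deviation and d is the difference to detect.

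Take s and d from the corrected scores, or from log colony counts if inseparable signals make culture the endpoint. Collect 2n teeth plus uninfected controls for both arms.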